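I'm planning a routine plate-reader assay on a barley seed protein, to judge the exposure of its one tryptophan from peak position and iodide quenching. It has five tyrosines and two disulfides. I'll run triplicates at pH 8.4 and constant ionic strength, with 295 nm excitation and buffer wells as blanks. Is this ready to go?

Not until you know how much light the rest of the protein gives. A blank that omits the target's surroundings leaves their glow in the answer. In lamp-lit brain slices, for instance, apparent fading of a voltage indicator may really come from the tissue around it.

Your tryptophan's surroundings include tyrosines, and 295 nm avoids them only while they are neutral. Some proteins form tyrosinate near pH 8, whose 340-345 nm emission makes buried tryptophan look more exposed and can skew quenching either way.

For your protein this is only a suspicion. Settle it by first reading a variant with the tryptophan replaced, under exactly matched conditions. Negligible emission clears your plan. Otherwise, label the site with 7-azatryptophan, excite at 310 nm and read near 380 nm, checking that unlabelled wells show no band.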